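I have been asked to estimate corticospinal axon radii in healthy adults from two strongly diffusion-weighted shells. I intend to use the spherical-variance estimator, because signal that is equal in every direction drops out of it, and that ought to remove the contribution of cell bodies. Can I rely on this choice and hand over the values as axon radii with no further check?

Does it repeat between scans? Yes, within about 5%. Does it cancel somas? Yes, in simulations with straight axons and no exchange. But simulated astrocytes and oligodendrocytes raise this radius along with the spherical-mean one, and variance is more vulnerable to noise bias. So I do need a check.

In the healthy corticospinal tract, the equally repeatable mean-based radius is typically about a tenth larger, although the single-cylinder model predicts equality. I can only see that by calculating both.

I'll acquire b₁ = 6 and b₂ = 30 ms/µm² with 120 and 240 directions and Δ/δ = 30/15 ms. Shells at b ≤ 6 ms/µm² will supply the intracellular parallel diffusivity D∥. After fitting order-six spherical harmonics with a Rician noise model, I'll average the order-zero and order-two coefficient norms within coherent segments with strong signal. Single voxels can show gaps from noise alone, and variance collapses at crossings.

For the mean, I define A as the order-zero norm times √b. For the variance, A is the order-two norm times √b, divided by 1 − 3/(2bD∥). Each gives a perpendicular diffusivity D⊥ ≈ ln(A₁/A₂)/(b₂ − b₁), and then r = [(48/7)δ(Δ − δ/3)D₀D⊥]^(1/4), with D₀ = 2.5 µm²/ms. Paired tests and Lin's concordance will expose disagreement, though they won't repair it.

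To test my own processing, I'll feed it cylinder-only signals at my protocol and noise level, and recalculate the real radii over D∥ = 2.0–2.6 µm²/ms. If I miss the known radius or the gap closes, the acquisition or fit needs work first. Otherwise, the model is probably responsible.

Agreement would let me continue, without proving that the signal is all axonal. If the gap holds, I will hand over two columns headed "effective MR radius", with no cellular explanation attached.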